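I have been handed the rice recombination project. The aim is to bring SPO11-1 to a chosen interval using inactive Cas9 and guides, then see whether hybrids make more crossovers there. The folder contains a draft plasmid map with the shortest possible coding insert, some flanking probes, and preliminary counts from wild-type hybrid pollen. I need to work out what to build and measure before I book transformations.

Each count will come from a partition lighting up for one allele from each parent. A crossover can produce that pattern, but so can a typing mistake. I therefore need both a protein that works and a measure of the mistakes.

The protein worries me most. That short insert is effectively cDNA, and in rice such a fusion can leave mutants sterile even when the genomic form works from the same promoter. I'll accept the bigger plasmid and restore the introns.

I can't judge it in wild-type plants, which are fertile anyway. I'll start callus from seed of a spo11-1 heterozygote, transform it, genotype for nulls and score their seed set beside dCas9-only nulls. I also want an anther blot, in case any rescue comes from cleaved SPO11-1.

After that come the hybrids. Good events may be as rare as one percent, so I need lots. I'll check for full-length protein, assay the guides one by one because many may barely accumulate, and do ChIP-qPCR at the target. A ChIP signal won't substitute for rescue.

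The preliminary counts have no blank. Mine will be pollen from both parents mixed together, sorted and run with the test and wild-type hybrids. I expect a few false calls per thousand, possibly as many as the real ones. Ambiguous probes get dropped. At 1,000–2,000 nuclei per 26,000-partition well and 20% recovery, I get only 200–400 genotypes a well, so I'll need many wells.

With rates per genotyped nucleus, my estimate is (test − blank)/(wild type − blank). I'll record the plain ratio too, though it leans toward one. All three counts must feed the confidence interval.

Would I believe one positive plant? Not with so little evidence and mixed experience elsewhere. I'll repeat the assay on progeny heterozygous across the interval, include fusion-bearing siblings without guides, and check the baseline in F2s at two meioses per plant.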